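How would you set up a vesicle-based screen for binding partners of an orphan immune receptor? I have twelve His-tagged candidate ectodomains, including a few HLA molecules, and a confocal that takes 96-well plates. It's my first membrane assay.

I'd put the receptor on one population of giant vesicles and each candidate on another, mix them one candidate per well, and look for receptor accumulating where they touch. Membranes let you detect weak interactions that wash away in soluble assays. I'm assuming you also have the receptor as a His-tagged ectodomain.

Make vesicles from 97.9 mol% DOPC, 2% DGS-NTA(Ni) and 0.1% lipid dye, handling the chloroform stocks in glass in a hood. Dry the lipid onto a polyvinyl alcohol-coated coverslip and swell for an hour in sucrose matched to the osmolarity of your HEPES saline. Put the lipid dye only in the candidate vesicles, and label the receptor lightly in a second color, so you have just one protein to label.

Coat the populations separately with 50 to 100 nM protein for 30 to 60 minutes, avoiding EDTA and imidazole. Wash by gentle settling, since free His-tagged protein will coat the wrong vesicles. Mix them equally in BSA-blocked glass-bottom wells, densely enough that they touch, and image about ten fields per well after 30 to 60 minutes.

Get a known pair working first, such as LILRB1 with HLA class I, and include it on every plate. Also run receptor against bare nickel vesicles and an irrelevant protein, plus each population alone at the same loading. Those solo wells matter because refolded, dye-labeled class I HLA and some other proteins, such as PD-L1, can bind themselves, sticking vesicles together and mimicking a hit. Unlabeled protein may or may not do this, so check each preparation, and recheck when you swap the label. Triplicates of everything fit on one plate. Confirm that each candidate loads, for instance by antibody staining in a spare well.

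Score only mixed pairs for hits, dividing background-subtracted receptor intensity at the contact by that on the same vesicle's free rim. A value near 1 means no enrichment. Record contacts within each population separately, and keep self-binding candidates in the screen, since they may still bind your receptor. Hits should beat the negative controls in independent preparations, survive swapping the label, and ideally be blocked by a Fab or confirmed by SPR.

Treat HLA negatives cautiously, because binding can depend on allele and peptide. If vesicles prove troublesome, lipid-coated silica beads are sturdier, and if nothing binds, staining cell lines with receptor tetramers searches beyond your twelve.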